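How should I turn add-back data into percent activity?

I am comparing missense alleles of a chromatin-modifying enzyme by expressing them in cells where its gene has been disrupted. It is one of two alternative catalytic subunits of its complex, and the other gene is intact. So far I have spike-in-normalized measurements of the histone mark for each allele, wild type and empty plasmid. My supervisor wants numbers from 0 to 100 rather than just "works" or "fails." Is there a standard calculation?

Cells given empty plasmid can have a different background from cells given protein. When one catalytic subunit disappears, its paralog may accumulate, then decline on add-back whether or not the added protein works. EZH1 can behave this way after EZH2 loss. Subtracting empty plasmid then underrates your alleles and can push inactive ones below zero, where they are easily mistaken for special dominant negatives.

Use a catalytically dead add-back as your zero. Choose an active-site substitution away from binding surfaces, and repeat the panel with it at matched expression. For each replicate, measure signal S over the same target regions and calculate:

Percent activity = 100 × (S_allele − S_dead)/(S_WT − S_dead).

Verify that every protein, including the dead one, is present and joins the complex. Alleles that fail should be compared with empty plasmid, since their signal could come from the paralog.

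No general size is known for this effect, so blot the paralog in all arms and report where empty plasmid lands. If it lands at zero, both baselines are valid.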